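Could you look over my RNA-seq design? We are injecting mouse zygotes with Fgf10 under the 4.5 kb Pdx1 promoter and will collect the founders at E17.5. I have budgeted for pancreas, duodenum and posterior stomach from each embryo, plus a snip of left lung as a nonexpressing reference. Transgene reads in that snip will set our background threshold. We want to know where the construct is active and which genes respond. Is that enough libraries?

Budget for more, because lung belongs among your expected expression sites. With this construct, expect severe lung malformation in roughly half of founders, sometimes in just one lobe. Early lung makes a little PDX1 and then stops. FGF10 maintains progenitors and appears to preserve those early cells, which keep the transgene running. A positive snip would inflate your threshold and hide real expression elsewhere, while a negative snip would say nothing about the other four lobes.

1. Before collecting, list other foregut derivatives that respond to FGF10, using FGFR2b expression and knockout phenotypes. Stain wild-type buds for PDX1 at exposures that show faint signal, including lung at E12.5. A blank in late tissue does not clear an organ.
2. Keep your prenatal collection date, since affected pups can die at birth. Save these organs from every founder, and photograph the lungs, noting enlarged lobes and widely spaced terminal branches.
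3. Separate and label all five lung lobes, however normal they look. Divide each between RNA and histology. This is the most important change. If libraries are too costly, screen each lobe by transgene-specific RT-PCR first, with controls lacking reverse transcriptase.
4. Locate producing cells by in situ hybridization at several levels. A small cluster can alter a whole lobe through secretion and still be missing from the piece you extracted.
5. Set background and expression baselines from matching tissues of nontransgenic littermates. Normal-looking transgenic lobes may have been exposed earlier.
6. Count affected independent founders, since recurrence implicates the construct over the insertion site. Co-stain for FGF10 and PDX1 to see whether an early population has persisted.

The frequency rests on few animals and refers to visible malformation, so your transcript detection rate may differ. The mechanism is also inferred, and repressor elements missing from the promoter fragment could contribute.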